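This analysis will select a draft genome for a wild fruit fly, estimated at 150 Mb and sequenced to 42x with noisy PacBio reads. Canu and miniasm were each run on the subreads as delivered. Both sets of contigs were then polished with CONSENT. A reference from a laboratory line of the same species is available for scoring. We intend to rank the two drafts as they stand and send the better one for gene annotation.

A hasty verdict would reject this comparison merely because CONSENT and Canu share a pipeline. The danger arises when CONSENT replaces Canu's own read correction, which can cut NGA50 more than tenfold. Correcting reads beforehand can also fragment miniasm assemblies. Here both assemblers received raw reads, and CONSENT only polished finished contigs, so neither concern applies.

We will therefore rank the existing drafts by NGA50, misassemblies and base accuracy, and compare total length and length in contigs over 50 kb with 150 Mb. The better draft will proceed to annotation.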